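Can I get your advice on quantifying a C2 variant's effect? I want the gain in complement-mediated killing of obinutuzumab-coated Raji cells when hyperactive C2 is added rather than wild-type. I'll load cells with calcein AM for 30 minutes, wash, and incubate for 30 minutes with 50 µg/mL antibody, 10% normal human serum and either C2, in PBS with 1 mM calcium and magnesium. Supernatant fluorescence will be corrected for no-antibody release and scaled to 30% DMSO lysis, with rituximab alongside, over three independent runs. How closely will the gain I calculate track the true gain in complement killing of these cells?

It should track closely. Complement pores release calcein within minutes, so 30 minutes captures most of the lysis, and your buffer supplies the calcium and magnesium that the classical pathway needs. Obinutuzumab activates complement weakly, leaving room to see a gain, whereas rituximab may already be near its ceiling.

Serum does lack the Fc-receptor-bearing cells that might compete with C1q for bound antibody in blood. To create a false gain, however, their absence would have to favour one C2 over the other. C2 acts after C1q has bound, and both arms have the same antibody coating and serum, so extra lysis with the variant reflects better convertase activity. Leukocytes might alter the size of the benefit in blood, but they would also add cellular killing, which you want excluded from this measurement.

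Subtract the matching no-antibody release for each C2, then report variant minus wild-type lysis in percentage points, paired within each run. That difference is a good estimate of the true gain in complement killing under your conditions.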